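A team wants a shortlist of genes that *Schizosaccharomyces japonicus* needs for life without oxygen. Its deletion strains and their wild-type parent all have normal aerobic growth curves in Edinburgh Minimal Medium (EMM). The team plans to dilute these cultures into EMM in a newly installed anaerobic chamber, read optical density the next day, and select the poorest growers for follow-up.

**1. What is missing from the evidence about the parent strain?**

Nobody has shown that it grows in EMM in this chamber. Wild type needs no added sterols and can manage approximately aerobic rates in anaerobic EMM at 37 °C, but findings vary among laboratories without a known cause. If the parent stalls too, the shortlist is meaningless.

**2. What should precede the screen?**

The team should test the parent at the screening temperature in EMM and yeast extract with supplements (YES), both aerobically and anaerobically. Anaerobic flasks must come from an oxygen-free preculture in the same medium, grown through exponential phase, because leftover lipids permit early divisions and could also hide mutant defects. Sustained growth of an *S. pombe* control would suggest oxygen is present.

**3. How does the outcome guide gene selection?**

Continued parental growth justifies using EMM. If only anaerobic EMM fails, the team should screen in YES or buffered, supplemented yeast nitrogen base, both tested alternatives. Candidates are deletions that, after the same preculture, fall behind a growing parent only without oxygen.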